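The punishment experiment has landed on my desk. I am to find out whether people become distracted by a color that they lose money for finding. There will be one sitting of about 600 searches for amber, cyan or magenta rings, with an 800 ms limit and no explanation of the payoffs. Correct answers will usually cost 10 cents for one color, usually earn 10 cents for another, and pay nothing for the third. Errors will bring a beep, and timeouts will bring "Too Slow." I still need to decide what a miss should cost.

I should leave misses free. With an 80% chance of losing 10 cents and a 20% chance of winning it, a correct answer averages −6 cents. My instinct is to impose a bigger fine for missing, but finding the color would then save money, and I would be rewarding attention to it.

Nor do I need the fine. In one-session color search with these stakes and this feedback, people get about two-thirds of loss-color trials right, although they slip toward the end.

To equalize successful practice, I will always present whichever color has the fewest correct answers, breaking ties randomly. Accuracy will still differ, and I should allow about a fifth more loss trials than gain trials.

My baseline in the later unpaid shape search will be the trained neutral color, since merely having been a target can make a color distracting. After this training, the gain color adds around 15 to 20 ms, while the loss color distracts no more than neutral.

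I will pilot the whole session, plot each person's accuracy and timeouts by color and block, and ask which color cost money and whether they skipped it. If responding holds and either behavior or answers show learning, I will start recruiting.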